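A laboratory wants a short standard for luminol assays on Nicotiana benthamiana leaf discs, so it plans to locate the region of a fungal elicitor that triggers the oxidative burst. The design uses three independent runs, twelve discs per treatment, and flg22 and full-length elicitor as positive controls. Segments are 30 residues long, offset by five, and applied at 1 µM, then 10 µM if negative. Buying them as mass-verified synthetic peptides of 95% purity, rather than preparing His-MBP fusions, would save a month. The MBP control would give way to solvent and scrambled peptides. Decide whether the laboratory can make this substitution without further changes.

Thirty-residue segments offset by five contain every linear stretch of up to 26 residues intact, so a short motif is unlikely to fall between them. Dropping the fusions also removes the need for an MBP control and avoids contaminants from bacterial expression.

Imagine that a peptide gives a clear burst in all three runs. Must its sequence be responsible? The solvent control excludes the vehicle, and a scramble addresses charge and composition. Neither reveals what else is in that particular vial. Suppliers may make flg22 on shared synthesis and purification equipment, and N. benthamiana responds to it at nanomolar concentrations. At 10 µM, carryover of one part in ten thousand supplies 1 nM. Neither 95% purity nor a correct main mass excludes that amount.

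Would replication expose it? Every disc and run would draw on the same lot. Activity in overlapping neighbours would be more persuasive, but neighbours processed consecutively could share carryover while a scramble made later stays clean. Contamination is only a possibility, but it would mimic the desired result, and retesting negatives at a higher dose increases the opportunity. The laboratory could end up with a standard that actually measures flagellin perception.

What if every segment is negative? Responses to flg22 and the full-length elicitor would establish that the discs and reagents work. The likely explanations would then include a requirement for folding, modification or a longer sequence. Short fusions could fail for those reasons too, so this gives little reason to spend the extra month.

The laboratory should buy the peptides, with one addition before naming a region. Test the active lots on FLS2-knockout or silenced leaves alongside matched control leaves, using the existing positive controls to show that the flg22 response is gone while the elicitor response remains. A peptide that retains activity can go forward as the standard. One that loses it should be treated as probably contaminated, and its region accepted only if an independently made lot passes the same test.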